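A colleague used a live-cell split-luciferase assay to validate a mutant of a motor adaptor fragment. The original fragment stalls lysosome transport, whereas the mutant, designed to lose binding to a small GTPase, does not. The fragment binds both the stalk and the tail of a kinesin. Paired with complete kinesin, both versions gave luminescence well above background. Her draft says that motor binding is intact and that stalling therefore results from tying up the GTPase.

Repeat the luminescence assay with kinesin variants that each offer only one of the two binding sites. Light appears whenever the luciferase halves are brought together, and a single attachment may be enough to do that. A bright well with complete kinesin is therefore compatible with total loss of the other attachment.

Run both versions of the transport-assay fragment against each variant, with complete kinesin and a noninteracting control on the same plate. Do not substitute a smaller adaptor domain, where the mutation might have different effects. Keep tag positions consistent and check expression. Because deletions can alter dimerization or reporter geometry, a dark mutant well means something only when the original fragment lights up with that same variant.

If the mutant gives a comparable signal at each site, the GTPase explanation gains support. If it fails at one, and GTPase binding is confirmed lost, the draft should say that either interaction or both may be needed for stalling. For now, she can claim only that stalling depends on the mutated residue.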